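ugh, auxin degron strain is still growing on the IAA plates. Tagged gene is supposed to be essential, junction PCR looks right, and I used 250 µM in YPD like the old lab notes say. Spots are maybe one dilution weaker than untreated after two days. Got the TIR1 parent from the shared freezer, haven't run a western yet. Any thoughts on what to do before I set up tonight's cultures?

My best bet is incomplete depletion, since the slight growth defect suggests the system is doing something. 250 µM IAA can be marginal on YPD, and many essential proteins support growth at a fraction of their normal level. The other main suspects are degraded IAA, a missing or poorly expressed TIR1, and a remaining untagged copy of your gene.

Before starting cultures, look up the parent's exact genotype. If TIR1 is under a GAL promoter, glucose is repressing it, so grow tonight's cultures in raffinose and add 2% galactose two to three hours before auxin. Also check that it's rice TIR1, as the Arabidopsis version works poorly at 30°C, and whether it's the F74G variant, which needs about 1 to 5 µM 5-Ph-IAA instead.

Tonight, start two or three independent tagged clones, the parent and, if you can borrow one, a working degron strain. Tomorrow, grow them to early log phase, add freshly made IAA to 1 mM, and collect at 0, 30, 60 and 120 minutes for a western against the tag, with a solvent control. Repeat the spots on fresh 0.5 and 1 mM plates, adding IAA to cooled agar and keeping them dark. Include synthetic medium, where the lower pH helps uptake, and spot the parent to catch auxin toxicity.

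If the band barely changes, verify TIR1 in the tagged clones and sequence the fusion. If it drops only partly, try stronger TIR1 expression or the F74G system. If it disappears but cells keep growing, PCR across the insertion site to look for an untagged copy, which junction PCR won't exclude. If that's clean, a trace of protein is probably enough, and I'd add a repressible promoter to shut off synthesis too.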